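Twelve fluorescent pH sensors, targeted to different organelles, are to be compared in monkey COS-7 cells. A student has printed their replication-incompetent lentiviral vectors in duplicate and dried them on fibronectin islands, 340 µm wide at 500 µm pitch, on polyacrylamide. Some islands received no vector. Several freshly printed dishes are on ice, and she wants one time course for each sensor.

**1. Most people would first rinse off loose vector and later wash away unattached cells. Why might that backfire?**

Either wash can increase cross-contamination. Dried vector appears to stay mostly on the surface, transducing cells that settle there. Rinsing may carry vector, or cells bearing it, over the 160 µm gaps, mixing signals from different organelles. Removing unattached cells is also unnecessary, because polyacrylamide restricts growth to the islands.

**2. What should she do instead?**

She should seed the unrinsed dishes today, gently adding cells in complete medium at about 40% confluence. They should stand still for 30 minutes at room temperature, then move smoothly to 37 °C and 5% CO₂ in that medium. Imaging follows two to three days later.

**3. How can she tell whether this suits her cells?**

The advice has only qualitative support, from HEK293 cells, so she should run rinsed dishes from this batch alongside. For each treatment, she divides fluorescent cells by total cells on vector-free islands and looks for misplaced organelle patterns elsewhere. She should adopt rinsing only if it performs better.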